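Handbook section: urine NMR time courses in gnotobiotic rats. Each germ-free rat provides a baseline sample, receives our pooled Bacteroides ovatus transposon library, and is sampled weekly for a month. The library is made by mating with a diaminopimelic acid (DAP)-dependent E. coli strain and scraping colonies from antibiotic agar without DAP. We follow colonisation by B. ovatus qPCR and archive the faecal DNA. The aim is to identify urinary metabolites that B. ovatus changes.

Before assigning any change to B. ovatus, look for the E. coli donor. It carries the transposon and usually resists its antibiotic, so DAP starvation may be the only barrier. Survivors are scraped up with the library and, if able to grow in a germ-free gut, can become abundant. How often this happens is unknown. Baseline samples, clean germ-free controls and B. ovatus qPCR cannot reveal it.

1. Plate the actual inoculum, after outgrowth, aerobically with and without DAP. Air excludes B. ovatus. Growth only with DAP suggests surviving donor, while growth without it suggests an escapee from auxotrophy or another contaminant. No colonies from N plated library cells limits the culturable donor fraction to about 3/N with 95% confidence.

2. If you find donor, add an independent counterselection that B. ovatus tolerates. Recheck purity and insertion diversity, because extra selection can lose mutants.

3. Test the rats even if the plates were clean, since a few missed cells could multiply. This is the most important step. Run shotgun taxonomic profiling, or at least E. coli qPCR, on the archived DNA. Include germ-free samples and extraction blanks to show background, and a donor-spiked control to show that detection works.

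4. Confirm positives with donor-specific markers and culture, because recent gavage can leave DNA from dead cells.

5. Calculate loads to judge the exposure. Divide each species' reads by its genome size, scale these values to sum to one, and multiply by total cells per gram from flow cytometry.

6. Word the claim to fit the evidence. If only B. ovatus is detected, report monocolonisation with the detection limit. If donor is present, report a mixed exposure with both loads. If untested, write "rats given the library" and state that carryover was not excluded.

7. After a mixed exposure, reproduce key changes with pure wild type or a verified donor-free library. Prioritise compounds E. coli makes or consumes, including acetate, formate, lactate, succinate, ethanol and ethanolamine. Check whether they track donor load, but remember that a lack of correlation does not clear the donor.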